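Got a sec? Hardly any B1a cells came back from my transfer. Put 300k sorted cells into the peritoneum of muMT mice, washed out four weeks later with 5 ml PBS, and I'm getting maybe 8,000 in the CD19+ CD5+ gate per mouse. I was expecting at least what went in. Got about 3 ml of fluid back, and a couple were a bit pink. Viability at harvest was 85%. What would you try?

My best bet is poor engraftment. Correcting for the fluid left behind gives only about 13,000 cells, or 4% of input. Recovering less than you injected is common, but that's low. I'd consider these causes in order:

1. Cells were lost at transfer. Sort with a 100 µm nozzle into cold medium with serum, recount live cells after spinning, and inject promptly in 200 µl PBS. Try 500,000 to 1 million.
2. The hosts rejected them. muMT mice have T cells and can reject B cell grafts, so match background and sex, and avoid foreign reporters.
3. The gate misses them. CD5 is dim, so count all CD19+ IgM+ cells, which should be donor-derived, and use a CD5 FMO. B1a grafts can also become partly CD5-negative over weeks, through CD5 loss or outgrowth of contaminating B1b cells. That isn't a given, so check your existing files by counting CD5-positive and CD5-negative B cells separately in each mouse.
4. They're elsewhere or were left behind. Check spleen and omentum, and wash twice with cold PBS containing 2% FCS and 2 mM EDTA, massaging gently.

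The pink is probably a little blood, and 85% viability is fine.

To separate these, harvest two or three mice at day 1 and the rest at week four, measuring serum IgM too. Few cells on day 1 suggests preparation or injection, later loss with little IgM suggests rejection or poor survival, and plentiful IgM means they engrafted somewhere.

If recovery stays poor, switch to Rag1 knockout hosts, with unsorted peritoneal cells as a positive control.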